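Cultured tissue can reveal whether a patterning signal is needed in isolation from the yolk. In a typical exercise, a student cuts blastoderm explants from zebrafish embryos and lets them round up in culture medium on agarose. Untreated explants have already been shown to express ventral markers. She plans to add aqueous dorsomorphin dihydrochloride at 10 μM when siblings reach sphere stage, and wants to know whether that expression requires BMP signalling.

Before interpreting a bath treatment, consider what separates the medium from the cells. For whole embryos at late blastula, the chorion may matter. One laboratory has reported, without quantification, that 10 μM of this salt dorsalizes embryos much less when their chorions are left on. Such embryos should be dechorionated before dosing, so that a weak response is not mistaken for independence from BMP.

An explant has been cut out of the embryo and lies directly in the medium. No chorion surrounds it, and the student's plan needs no extra preparation.

She should add 1 μL of 10 mM stock per millilitre of culture medium and give control explants an equal volume of water. Both sets are incubated in the dark at 28°C, collected when whole siblings reach the chosen stage, and assayed together. The results are then read in the ordinary way. Reduced ventral marker expression in otherwise healthy explants supports a requirement for BMP, subject to the usual caution about the specificity of a kinase inhibitor.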